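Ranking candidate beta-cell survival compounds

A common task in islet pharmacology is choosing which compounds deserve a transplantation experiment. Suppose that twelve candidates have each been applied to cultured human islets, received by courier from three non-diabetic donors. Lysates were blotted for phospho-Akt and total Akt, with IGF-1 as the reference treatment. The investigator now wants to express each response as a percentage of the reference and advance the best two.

First confirm that the reference rose above vehicle. Shipped human islets often resist IGF-1, partly because persistent mTOR/S6K1 feedback uncouples its receptor from Akt, so these percentages may rest on noise. Before ranking, treat islets for 90 minutes with 100 ng/mL IGF-1 plus MSDC-0160, which damps mTOR. Try 10, 20 and 50 µM, adopting as your reference the lowest dose that clearly raises Thr308 and Ser473 phosphorylation. Retest candidates with and without IGF-1, since sensitizers can appear inactive alone. Findings differ between laboratories, so verify the combination against vehicle and each agent separately.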